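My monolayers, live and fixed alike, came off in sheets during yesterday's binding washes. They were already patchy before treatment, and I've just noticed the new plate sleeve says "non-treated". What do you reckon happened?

The plates are almost certainly the culprit. Non-treated polystyrene is hydrophobic and meant for suspension cultures, so adherent cells grip each other better than the plastic. That explains both the patchy growth and the sheets, and fixation can't rescue a layer that was never anchored.

For the next run, I would make these changes:

- Use tissue culture treated plates. For extra grip, coat with 0.1% gelatin for 30 minutes at 37°C, or 5 to 10 µg/mL fibronectin for an hour.
- Start the assay once the cells are evenly confluent, as overgrown layers also peel.
- Wash with warm buffer containing calcium and magnesium. Add it down the wall, remove it by hand pipette, and don't let the wells dry.

To confirm it, seed the same suspension on a treated plate and one from the new sleeve, compare spreading the next morning, and do a mock wash at confluence. If both are patchy, thaw an earlier passage and test for mycoplasma.

If you only have the non-treated plates, fibronectin adsorbs well to them and often works, but test a few wells first. I'd discard yesterday's binding data, since even the surviving wells had exposed plastic and uneven cell numbers. Mark that sleeve for suspension cells so nobody else gets caught.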